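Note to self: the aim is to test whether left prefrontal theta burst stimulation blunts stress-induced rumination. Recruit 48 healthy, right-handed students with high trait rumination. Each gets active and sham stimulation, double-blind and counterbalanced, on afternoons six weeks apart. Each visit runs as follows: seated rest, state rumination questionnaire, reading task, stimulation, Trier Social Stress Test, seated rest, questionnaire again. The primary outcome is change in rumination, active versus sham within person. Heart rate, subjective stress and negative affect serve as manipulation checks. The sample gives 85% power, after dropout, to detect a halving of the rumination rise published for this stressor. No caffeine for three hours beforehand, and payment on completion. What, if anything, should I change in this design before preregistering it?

Forty-eight high ruminators each receive active and sham stimulation, with a Trier test at both visits. A counterbalanced crossover looks like the efficient choice, and my first inclination is to register it as written.

Six weeks should amply wash out one theta burst session. Afternoon testing and the caffeine rule limit physiological variation. Scalp sensations could weaken blinding, but that is a familiar limitation of a reasonable sham, and the reading task is common to both conditions.

If stimulation really worked and this study nevertheless found nothing, I would suspect the second stress test. The Trier procedure depends on novelty, uncertainty and believing that an unresponsive panel is judging you. Returning participants know about the arithmetic, have survived the silence and may have guessed that it is staged. They could still show a raised heart rate while having much less to brood over afterwards, so the manipulation checks might pass. Anticipation could also raise their baseline rumination, shrinking the change score further.

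Is that likely after six weeks? I think so, because the experience is memorable. High ruminators may habituate less than others, but I cannot assume they will respond as if new to it. Counterbalancing cancels a simple additive visit effect, whereas a treatment that halves the rise has less to act on when the rise shrinks. If the second rise were half the first, the average treatment effect would be three quarters of that planned, and power would fall from 85% to roughly 60% at unchanged variance. Falling back on first visits would leave only 24 people per arm.

I would switch to randomized, double-blind parallel groups, with each person facing the stress test once, and analyse post-stress rumination adjusted for baseline. I would recalculate the sample for that comparison, expecting to need at least twice as many participants, partly offset by dropping the return visit. My one added check would be to ask which stimulation they believed they received. I cannot say how much the response would fade on repetition, but I am fairly confident the risk justifies changing the design before preregistration.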